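A transfusion researcher would naturally assume that five minutes after injection, every cell is still circulating. But human red cells begin leaving an immunodeficient mouse's blood sooner than that. Call the five-minute sample one hundred percent, and the first loss disappears from your accounts, flattering survival.

Likewise, someone inducing macrophage subtypes may change the medium after a day and study what accumulates next. Out goes the opening burst of inflammatory cytokines, which is barely repeated, and the subtypes' secretions now act alike. Both investigators start looking after the decisive event.

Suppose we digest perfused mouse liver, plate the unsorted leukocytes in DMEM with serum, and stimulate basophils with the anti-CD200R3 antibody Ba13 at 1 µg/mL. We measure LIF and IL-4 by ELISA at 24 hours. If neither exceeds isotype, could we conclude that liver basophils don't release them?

We too have left the beginning unwatched, long enough for a response to come and go. Our 24-hour supernatant corresponds to the delayed bleed and the second batch of medium, although we discard nothing and need only harvest sooner. In lung digests, induced LIF can be gone by then, so we might declare capable cells incapable.

IL-4 lasts longer in lung, which points to a separate problem. There, this dose of Ba13 can fail, for unknown reasons, to induce IL-4, LIF or oncostatin M, while anti-FcεRIα MAR-1 induces all three. Findings are mixed across laboratories, and liver may differ, so test before concluding. Run 1 µg/mL MAR-1 beside Ba13, each with its isotype, and collect at three hours, keeping separate wells for 24. If liver follows lung, MAR-1 should raise IL-4 at both times and LIF only at three.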